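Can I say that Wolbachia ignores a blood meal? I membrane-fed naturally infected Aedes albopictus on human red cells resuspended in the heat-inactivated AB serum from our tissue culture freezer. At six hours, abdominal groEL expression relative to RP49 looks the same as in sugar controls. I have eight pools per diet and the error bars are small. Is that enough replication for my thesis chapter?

More replicates won't help, because heating serum is itself a treatment. It disables components that otherwise stay active in the gut and can remove the Wolbachia response. Currently you can claim only no detectable change with heat-inactivated serum.

Get unheated serum, split it, and heat half at 56°C for 30 minutes. Mix each half 1:1 with the same washed cells and feed both alongside sugar. Unheated versus sugar answers your question, while unheated versus heated reveals what processing did. This effect has been little tested across populations, so measure it in yours.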